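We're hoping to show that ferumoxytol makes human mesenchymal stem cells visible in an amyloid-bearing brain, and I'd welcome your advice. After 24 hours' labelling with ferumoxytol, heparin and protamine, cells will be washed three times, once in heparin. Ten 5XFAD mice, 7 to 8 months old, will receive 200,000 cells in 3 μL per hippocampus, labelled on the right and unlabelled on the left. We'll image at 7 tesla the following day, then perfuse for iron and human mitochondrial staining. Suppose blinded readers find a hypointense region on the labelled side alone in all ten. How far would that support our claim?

Both hippocampi receive the same needle injury and cell load, and both contain amyloid, so bleeding, plaque iron and the graft itself would not explain darkness on the labelled side alone in ten of ten mice. The washes, particularly the heparin step, should remove most of the iron complex from the cell surfaces.

MRI detects iron whichever cell holds it, so could you be seeing host microglia or macrophages that have eaten the label? For them to account for the signal, most of the graft would have to die or shed its iron and be engulfed within about a day. Some early uptake is likely, but wholesale transfer is a concern over days to weeks. At your time point, a bolus of 200,000 cells should still hold most of the iron, and your staining will show whether iron and human mitochondria coincide.

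With that overlap, the result would strongly support your claim that ferumoxytol labelling makes these grafts visible at 7 tesla in an amyloid-bearing brain one day after injection.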